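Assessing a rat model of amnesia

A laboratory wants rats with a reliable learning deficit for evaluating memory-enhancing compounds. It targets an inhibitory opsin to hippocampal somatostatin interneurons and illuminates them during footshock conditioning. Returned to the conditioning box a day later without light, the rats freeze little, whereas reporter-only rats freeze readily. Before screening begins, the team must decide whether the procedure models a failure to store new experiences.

The telling detail is that the rats learned with their interneurons silenced but were tested with them working. Principal cells released from inhibition are probably favored for storage, and ordinary cues may later fail to reactivate them. The apparent amnesia could thus conceal a memory. The evidence comes from mice and varies among laboratories, so anyone using rats should check directly.

A day after training a validation cohort, test each animal without shocks in the conditioning box and in a markedly different, new box, in counterbalanced order. Both matter because natural recall can mask evoked freezing in the first, while some manipulations may evoke none in the second. Place three minutes of illumination, delivered as in training, between two-minute unlit periods. Measure natural recall afterward.

The score is percent freezing under light minus percent freezing beforehand. Compare it with scores from identically treated reporter-only rats and opsin rats shocked without light. A reversible increase in either box, absent from both controls, reveals a stored fear association. It does not establish memory for the box, since silencing may itself serve as the cue.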